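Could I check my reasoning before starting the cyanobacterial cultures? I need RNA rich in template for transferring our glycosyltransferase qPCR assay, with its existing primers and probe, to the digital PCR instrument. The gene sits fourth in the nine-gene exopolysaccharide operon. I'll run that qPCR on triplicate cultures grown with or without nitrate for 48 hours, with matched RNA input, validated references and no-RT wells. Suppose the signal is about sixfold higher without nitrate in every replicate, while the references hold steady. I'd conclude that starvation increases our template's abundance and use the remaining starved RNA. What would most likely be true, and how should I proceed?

What does the sixfold rise actually measure? It measures RNA that can be copied into cDNA containing your amplicon. Could genomic DNA explain it? Clean no-RT wells would rule that out. Could loading or normalization? Matched input, steady references and agreement across three cultures make that unlikely. Starvation can reduce RNA per cell, but you need template per microgram, and that is what you are comparing.

Does the gene's position matter? A signal from the fourth gene need not represent the whole operon. An internal promoter or a stable processed fragment could raise it locally. Antisense transcription is also common in cyanobacteria. With random priming, or with both primers present during reverse transcription, the assay cannot tell the strands apart. So the rise would not prove that the cells make more glycosyltransferase or more polysaccharide.

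Does that uncertainty hurt your plan? I don't think it does. You want material for the same primers and probe on another instrument. Sense RNA, antisense RNA and fragments spanning the amplicon all yield the same PCR product once copied. Whatever produced the qPCR signal should also produce positive partitions. The exception would be switching to a priming method that copies a different set of strands.

Could there be too much template? Digital PCR saturates when nearly every partition is positive. But the dilution series in an ordinary assay transfer handles that, and your Cq values will suggest where to start.

Most likely, then, the starved RNA really does contain about six times more amplifiable template per unit of input. I am confident in that reading, and it is all your purpose requires. Start the cultures and use the remaining starved RNA as planned, keeping the reverse transcription priming the same on both platforms.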